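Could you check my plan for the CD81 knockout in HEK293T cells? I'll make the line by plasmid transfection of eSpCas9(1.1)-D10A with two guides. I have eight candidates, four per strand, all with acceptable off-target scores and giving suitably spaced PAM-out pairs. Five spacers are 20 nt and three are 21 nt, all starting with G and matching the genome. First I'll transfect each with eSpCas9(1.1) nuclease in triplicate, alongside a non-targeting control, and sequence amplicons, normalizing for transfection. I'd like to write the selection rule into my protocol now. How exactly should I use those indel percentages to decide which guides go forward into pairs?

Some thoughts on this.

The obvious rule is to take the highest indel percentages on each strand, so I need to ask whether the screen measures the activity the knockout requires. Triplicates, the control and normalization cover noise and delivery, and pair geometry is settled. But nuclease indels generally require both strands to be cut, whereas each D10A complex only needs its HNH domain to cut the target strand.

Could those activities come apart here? They could. The eSpCas9(1.1) mutations weaken contacts with the strand that RuvC cuts. A guide that supports nicking but little RuvC cutting would give few indels, since lone nicks mostly heal cleanly. Yet with a strong partner it might form your best nickase pair.

Would exempting the three 21 nt spacers be enough? This enzyme is sensitive to extra length, but nothing confines the problem to those guides, so a mediocre 20 nt guide could be misjudged too. Checking only the finalists with nickase wouldn't help either, because the best pair might already be gone. And there are only sixteen pairs, or forty-eight wells in triplicate.

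I would write that no guide is dropped for its nuclease indels or spacer length, and skip that screen. Transfect all sixteen pairs with eSpCas9(1.1)-D10A in triplicate alongside your non-targeting control, and sequence amplicons spanning both nicks. Subtract background from the frameshift fraction, divide by the transfected fraction, and make the line with the best reproducible pair.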